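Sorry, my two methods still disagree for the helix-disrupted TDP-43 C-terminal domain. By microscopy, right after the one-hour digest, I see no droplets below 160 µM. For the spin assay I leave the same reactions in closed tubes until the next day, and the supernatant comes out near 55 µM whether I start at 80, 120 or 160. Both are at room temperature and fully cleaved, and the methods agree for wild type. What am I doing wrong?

Probably nothing is wrong except that you are comparing one hour with overnight. My best bet is that the mutant forms droplets slowly. Weakly interacting constructs can stay clear for many hours after complete cleavage, probably because nucleation is slow, so a clear sample at one hour may still be above the threshold. A supernatant of 55 µM whatever the input is what you would expect if that is the real boundary. Wild type could agree because its droplets form quickly.

The other serious possibility is that the mutant aggregates overnight, since this domain can slowly form fibrils or other solids. Those have their own, lower solubility, which would also give a constant supernatant. Less likely, small droplets are present at one hour and you are missing them.

To tell these apart, make one 120 µM reaction, keep it sealed, and both image and spin aliquots at one, four and 24 hours. Look at the overnight sample before spinning, including material from the bottom of the tube, with about 20 µM thioflavin T added. If round, fusing droplets appear late and promptly dissolve on dilution below 55 µM, it is slow droplet formation. If the supernatant starts near 120 µM and falls as irregular clumps or fibres appear, it is aggregation. Bright thioflavin staining supports that, though amorphous aggregates may not stain. If the supernatant is already 55 µM at one hour, image again at higher magnification near the coverslip.

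If it is slow droplet formation, repeat the microscopy series in sealed chambers, extending below 55 µM, and score mutant and wild type at the same time, after at least 12 hours. Check later that the threshold has stopped falling, and report it with the incubation time. Don't use 160 µM even as a lower bound, since it would exaggerate the mutation's effect.

If it is aggregation, measure an apparent droplet saturation concentration by spinning straight after the digest, using inputs of roughly 200, 250 and 300 µM so that you are above the threshold. Clarify the stock first to remove seeds, and treat wild type identically. Should aggregation be too fast at those inputs, report the lowest concentration with droplets at a stated time. Keep the 55 µM result and report it separately as apparent overnight solubility.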